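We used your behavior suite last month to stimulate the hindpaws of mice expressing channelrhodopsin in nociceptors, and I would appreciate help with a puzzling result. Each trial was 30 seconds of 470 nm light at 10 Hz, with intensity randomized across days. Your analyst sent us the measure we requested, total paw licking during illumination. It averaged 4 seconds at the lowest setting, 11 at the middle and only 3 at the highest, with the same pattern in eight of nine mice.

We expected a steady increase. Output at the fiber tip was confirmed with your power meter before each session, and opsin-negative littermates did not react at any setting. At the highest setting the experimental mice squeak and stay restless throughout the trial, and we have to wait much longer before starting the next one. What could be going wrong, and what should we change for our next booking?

Most likely the stimulation is working, and the highest setting pushes the mice from licking into paw shaking or escape behavior. A mouse that is jumping, running or shaking its paw cannot also sit and lick it, so licking can fall as pain rises. The squeaking, restlessness and slow recovery all point that way, while your power checks and negative littermates argue against an output fault or heating alone.

You can test this before booking again by having any saved videos rescored, blind to intensity where possible. Ask for seconds of shaking alongside licking, as well as flinches, jumps, guarding, locomotion and latency to the first response, plus squeaks if there is audio. Score any footage after the light goes off separately, since strongly responding mice may lick then while others settle. If shaking or escape replaces licking in each mouse and latency shortens with intensity, you have your explanation.

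Check in the same videos how long the light actually stayed on the paw. If it was aimed by hand, a moving mouse may have received less exposure at the highest setting, which shorter trials would fix. Opsin desensitization or conduction failure is much less likely, because the mice react throughout the trial.

For the next booking, I would drop the 30 second trains at the highest setting, since they cause marked distress and may sensitize later responses. Use four or five intensities from just below threshold to slightly above your current middle setting, keeping the order randomized and the pulse width and spot size fixed. Start with 3 to 5 second trains at 10 Hz and record for five minutes afterward to catch lingering licking. Leave at least that long between trials, longer if the mouse has not settled. Agree on a stopping rule for sustained squeaking or jumping.

Make the primary outcome a predefined ranked score, such as 0 for nothing, 1 for withdrawal, 2 for licking, shaking or guarding, and 3 for jumping or vocalizing. Report each behavior separately too, including shaking and licking times during and after the light, because a single score can hide a switch between them. If you mainly need a clean intensity curve, measure withdrawal probability over ten single pulses per setting.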